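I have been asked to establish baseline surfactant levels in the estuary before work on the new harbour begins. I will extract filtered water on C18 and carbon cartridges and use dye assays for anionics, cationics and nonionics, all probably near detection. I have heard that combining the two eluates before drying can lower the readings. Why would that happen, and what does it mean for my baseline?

The drop is real in at least one estuary's water, where it affects all three classes and sometimes hides cationics altogether. Its cause has not been settled.

I know that the anionic SDS masks the cationic CTAC in the disulfine blue assay. Since C18 favours anionics and carbon favours cationics, mixing their eluates might worsen that masking. But this would not explain why anionics and nonionics fall too. Another possibility is that surfactant is lost when twice as much solvent is dried in one vial.

I need not choose between these, because keeping the eluates apart guards against both. I will dry each separately, redissolve it in about 4 mL of water, and use 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Then I will add the two blank-corrected results for each class.

A false absence now could make existing cationics look like construction pollution later. I will therefore use separate extracts before and after the building work, and enter cationics as minimum values wherever anionics occur.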